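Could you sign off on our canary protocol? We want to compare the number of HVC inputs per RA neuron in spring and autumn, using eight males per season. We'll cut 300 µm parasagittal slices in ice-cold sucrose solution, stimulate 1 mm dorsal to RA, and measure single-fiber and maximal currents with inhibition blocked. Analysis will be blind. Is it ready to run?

One step assumes that a tract follows a standard anatomical plane. Where a tract actually runs at a slant, sectioning disconnects some of its fibers, and the fraction lost can change with the shape of the tissue. Here that would lower your maximal currents and hence your counts. Since canary song nuclei change size seasonally, unequal losses might even pass for autumn pruning.

I can't say that this happens in canaries. In zebra finches, however, limited evidence indicates that straight parasagittal slices lose HVC-to-RA connections that an oblique cut saves. The axons probably wander out of plane, although the two nuclei are about equally lateral. The remedy there is to mount each hemisphere dorsal side down on a ramp of about 26°.

Before starting, add pilot birds in each season. Slice one hemisphere flat and the other on that ramp, and let maximal evoked current decide between them. Bigger maxima without bigger single-fiber responses would indicate more surviving axons. Try angles on either side too, because canaries may need their own. Then fix one geometry that performs well in both seasons, and report the counts as minimum values.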